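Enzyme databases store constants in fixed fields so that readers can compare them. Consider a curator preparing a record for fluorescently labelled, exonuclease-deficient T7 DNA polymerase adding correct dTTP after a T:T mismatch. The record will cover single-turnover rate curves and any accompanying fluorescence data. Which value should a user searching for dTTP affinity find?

A hasty record would list the rate midpoint as Kd, probably understating affinity severalfold. For this reaction, that midpoint exceeds the dideoxy-primer net Kd by more than tenfold, although the curve is hyperbolic and release is fast. The primer change likely explains only a portion, so neither number can stand in for normal-primer affinity.

File the midpoint under Km. Give each Kd its own entry, stating its primer and whether it is ground-state or net. Fill the normal-primer affinity field only from independent binding data reconciled with product formation, naming the model. Otherwise, leave it empty.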